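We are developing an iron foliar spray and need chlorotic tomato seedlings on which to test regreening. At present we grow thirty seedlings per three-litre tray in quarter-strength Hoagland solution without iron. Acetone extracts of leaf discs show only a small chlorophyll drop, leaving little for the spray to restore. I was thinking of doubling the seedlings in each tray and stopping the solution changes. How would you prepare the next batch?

Try fewer seedlings and restore manganese and zinc first. In Arabidopsis, these metals enter through transporters induced by iron shortage and apparently deepen chlorosis. Your dilute recipe already limits both, and crowding or skipping changes could limit them further. Whether tomato responds similarly needs checking.

1. Prepare normal Hoagland solution lacking only iron, keeping its sulphate.
2. Pilot 100, 200 and 400 ml per seedling in replicate containers, with iron-fed controls at each density and one renewal schedule. Metal supply equals concentration × volume ÷ seedling number, so the roomiest treatment provides sixteen times your current amount.
3. Extract discs from leaves grown during treatment in pure acetone in darkness, and read their absorbances. Chlorophyll in µg per unit area equals (7.05 × A661.6 + 18.09 × A644.8) × extract millilitres ÷ disc area.
4. Choose a density that gives clear chlorosis, and hold it constant for sprayed and mock-sprayed plants.

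If yellowing remains slight, analyse unsprayed leaves for manganese, zinc and iron. Their greenness alone does not show that iron is getting into the trays.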